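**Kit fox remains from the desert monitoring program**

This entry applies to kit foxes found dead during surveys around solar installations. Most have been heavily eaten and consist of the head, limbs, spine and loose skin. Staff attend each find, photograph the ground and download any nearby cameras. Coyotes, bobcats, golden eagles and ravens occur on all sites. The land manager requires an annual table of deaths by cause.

1. **Examine the mouth before moving the head.** This matters most, because birds can eat away fatal wounds within hours, while feathers that the fox bit from an attacker may remain. Note whether the jaws are shut, which makes later entry less likely. Open them and search around the teeth, cheeks, tongue and throat.

2. **Preserve what you find.** Photograph feathers untouched, then pack them dry using clean forceps. Package feathers from the surroundings separately, since any visiting bird could have dropped those. Save foreign hair as well, although its usefulness is unproven.

3. **Swab wound margins for DNA.** Do this before cutting, which can spread contamination.

4. **Skin the head, neck and forequarters.** Pay closest attention to the nape and shoulders, where talons are likely to grip, and view loose skin from beneath. Bleeding around a puncture indicates injury during life. Paired canine marks with crushing point to a mammal.

5. **Inspect the skull.** Record punctures, but keep eagles under consideration if there are none, because they can kill without piercing it.

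6. **Check cut ribs for tooth marks.** Eagles also sever ribs, so breakage alone does not implicate a coyote. Rib damage and bare bones tell you about feeding only.

7. **Submit feathers to a specialist or for DNA testing.** They could belong to the fox's prey or to a raven.

8. **Classify the death.** Enter "eagle" for talon wounds with hemorrhage, "probable eagle" for eagle feathers in the mouth without evidence of another killer, and "undetermined" for feeding damage alone. A fox may never bite back, so an empty mouth eliminates nothing. Ample fat makes starvation unlikely but does not establish predation.

9. **Cross-check and report.** Compare each verdict with tracks, signs of struggle and camera images, and give totals both including and excluding probable cases. These criteria come from very few Arctic foxes, are tentative for kit foxes and have no known error rates.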